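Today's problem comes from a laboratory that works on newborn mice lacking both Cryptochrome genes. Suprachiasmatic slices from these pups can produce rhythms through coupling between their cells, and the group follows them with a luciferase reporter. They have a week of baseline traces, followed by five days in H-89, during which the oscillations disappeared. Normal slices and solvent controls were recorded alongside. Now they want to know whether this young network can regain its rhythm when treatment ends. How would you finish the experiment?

Many of you would change the medium, wait, and call a flat trace lasting damage. After all, H-89 is reversible, and you have normal slices for comparison. But consider another network that relies on coupling, the Bmal1-null nucleus. After days of H-89 or MDL-12,330A, it usually stays arrhythmic through one medium change and starts after the second, while wild-type tissue comes straight back. Perhaps leftover drug is enough to hold it down, or perhaps it needs another push from fresh medium. We don't know.

The evidence is slim, and whether Cryptochrome mutants do the same is an open question. So we build in a second change and find out.

First, use the baseline to list each slice's peak-to-peak intervals. Those are your standard for that slice.

Second, lift the insert into a new dish holding 1.2 mL of warm medium with 0.1 mM luciferin and no drug. Seal it and record at 36 °C for three to seven days, long enough to span several of its slowest cycles.

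Third, and this is the step to remember, transfer it into fresh medium again and record for at least a week more. Please don't substitute a few extra rinses on day one, because nobody has shown that to be equivalent.

Fourth, put your normal slices and solvent controls through both transfers. Keep another set of mutants in freshly supplied drug at each transfer, so you can tell whether handling by itself starts them up.

Fifth, remove the drift and look for a succession of peaks. One bump after feeding doesn't count, and neither does brightness. Compare the intervals with your baseline list, without insisting on 24 hours.

Finally, state what fraction came back after the first change and what fraction after the second. Only then should you challenge the silent slices for viability or say that suppression persists.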